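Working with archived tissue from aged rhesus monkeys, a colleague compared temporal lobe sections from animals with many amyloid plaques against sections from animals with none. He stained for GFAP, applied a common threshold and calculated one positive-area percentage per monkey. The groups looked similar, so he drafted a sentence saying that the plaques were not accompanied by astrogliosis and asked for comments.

GFAP can rise around plaques while fading elsewhere, leaving overall coverage level or even reduced. His conclusion is therefore premature. He should run Analyze Particles on his existing masks, keeping objects above a cutoff that rejects most individual astrocytes. The mouse value, 1400 µm², needs piloting in monkeys before being fixed. He should then report clustered coverage, 100 × retained area / region area, beside total coverage for each subregion. Such cancellation is not found consistently, so he should verify any difference against the original images and at neighboring cutoffs.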